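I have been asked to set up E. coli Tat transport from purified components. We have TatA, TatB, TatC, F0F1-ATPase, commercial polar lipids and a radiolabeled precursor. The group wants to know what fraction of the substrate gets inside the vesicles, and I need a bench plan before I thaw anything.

My inventory is one ingredient short. These proteins and lipids will transport essentially nothing without MPIase, a glycolipid that seems to recruit precursors ahead of TatC. Neither commercial lipids nor an extract of active membranes will reliably provide it, so I must first obtain it purified from E. coli.

1. I will sonicate 13 mg of lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol, then dissolve them in 5% octyl glucoside for 15 minutes on ice.
2. I will stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C.
3. Next come 1 µM F0F1, 100 µg each of TatB and TatC, and 100–1,000 µg of TatA. After at least three hours of mixing at 4°C, I will remove the beads and spin for an hour at 170,000 × g.
4. Separately, I will make liposomes with MPIase and dioleoylglycerol, which steadies the proton motive force and blocks spontaneous insertion. I want each at 5% of final phospholipid, so donors contributing one fifth need 5% / 0.2 = 25%.
5. I will mix proteoliposomes and donors 4:1, freeze, thaw and sonicate three times, and extrude at 0.4 µm.
6. The assay runs for 45 minutes at 37°C with precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system.
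7. Digestion takes 20 minutes at 25°C in 0.5 mg/mL proteinase K, followed by trichloroacetic acid precipitation and a gel.

My answer is protected substrate over input, adjusted for loading. I must count uncleaved precursor, or I could miss real transport. Pelleting alone would only show binding.

Protection should vanish without TatABC or F0F1, with protonophore or detergent, and with a twin-lysine signal. I expect low activity. The evidence comes from one laboratory and the dose is unoptimized, so I will also compare donors that omit MPIase.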